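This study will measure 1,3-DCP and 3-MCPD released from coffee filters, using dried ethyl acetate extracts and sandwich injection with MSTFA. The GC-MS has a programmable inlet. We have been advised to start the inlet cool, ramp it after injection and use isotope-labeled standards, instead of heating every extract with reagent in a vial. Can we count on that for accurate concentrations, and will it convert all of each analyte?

The combination gives accurate results for these analytes in ethyl acetate, but it does so with partial yields. Relative to a vial-derivatized reference, we expect most of the response for 1,3-DCP and about half for 3-MCPD. A constant inlet gives less than half even near 100 °C, where it outperforms the usual 200–250 °C, though some of the ramp's advantage may come from the different injector and liner.

We will add a labeled analogue of each analyte before extraction, so that proportional losses cancel. The syringe will take 1 µL of MSTFA, 0.2 µL of air and 1 µL of extract. The inlet will rise from 60 to 250 °C at 2 °C/s, with 120 seconds splitless. Concentrations will come from calibrated area ratios.

Since temperature effects differ between labs, we will inject a standard in triplicate with the ramp and at constant 100, 150 and 250 °C, comparing raw areas. We will run the filters with the ramp unless a constant setting gives the weaker analyte a stronger repeatable peak, in which case we will use that setting.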